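An embryologist who sees good RNA staining in a whole mouse embryo's ribs would reasonably trust a blank jaw. Yet sections can reveal weak expression there, possibly because probes struggle to enter dense facial tissue. A positive control speaks only for material that is equally accessible.

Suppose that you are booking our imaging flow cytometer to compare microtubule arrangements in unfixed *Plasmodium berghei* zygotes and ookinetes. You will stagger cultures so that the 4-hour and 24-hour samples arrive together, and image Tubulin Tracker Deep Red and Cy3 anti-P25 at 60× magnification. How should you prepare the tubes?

Your samples may differ in how readily they let a label in, which would masquerade as a difference in content. Like the ribs, zygotes stain readily. Like the jaw, intact ookinetes can look blank, suggesting that they have lost microtubules that are actually present. Results differ between labs, so we ask you to bring both treated and untreated ookinetes as a check.

Cells for flow must stay whole, so in place of sectioning, use 250 µg/mL lysophosphatidylcholine for 2 minutes, then wash. Zygotes can skip this. Stain every tube with dye at 1:2000 and antibody for 45 minutes at room temperature. Gate on P25 and shape, and see whether treatment uncovers a peripheral array. Expect one in only some cells, record how many, and avoid comparing brightness between stages.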